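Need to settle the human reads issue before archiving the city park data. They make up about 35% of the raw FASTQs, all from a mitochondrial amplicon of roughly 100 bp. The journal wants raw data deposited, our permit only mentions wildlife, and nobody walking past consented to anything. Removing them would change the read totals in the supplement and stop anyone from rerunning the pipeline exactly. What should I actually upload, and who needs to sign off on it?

I should upload FASTQs with the human read pairs removed and everything else untouched. A 100 bp mitochondrial fragment is unlikely to identify anyone, but it can carry maternal lineage information, I have no consent, and a public release can't be recalled. Journals generally accept this when it's declared.

I'll match reads against human and wildlife references together, so other mammals aren't discarded, then remove both mates by read ID. Human sequences also need to come out of the variant tables, blanks and code repository.

The supplement can keep its original totals, with added columns for reads removed and deposited per sample. I'll archive the filtering script and reference versions, then rerun the pipeline on the filtered files and report those results, since denoising may shift slightly. That makes the published analysis reproducible from the deposit.

Before uploading, I need the PI's agreement and a written determination from our human research ethics committee, involving the data protection officer if required. Then I'll get the editor's approval of the data availability statement. The permit issuer only needs asking if its conditions cover data release or incidental material.

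The originals stay on restricted storage until the committee decides on retention. If the journal insists on them, I'll propose controlled access, subject to that same approval.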